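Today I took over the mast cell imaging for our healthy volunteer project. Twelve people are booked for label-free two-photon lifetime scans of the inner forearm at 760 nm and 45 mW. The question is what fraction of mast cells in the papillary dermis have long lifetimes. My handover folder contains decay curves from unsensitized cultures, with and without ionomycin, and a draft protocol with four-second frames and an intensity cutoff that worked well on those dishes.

The frame time and cutoff need attention first. Long-lifetime cells are the brighter ones in those dishes, but in living skin the short-lifetime cells outshine them by about 2.5 to 2.7 times. The draft could produce convincing images while dropping the very cells I am meant to count.

I will begin with a pilot near capillary loops, 80–120 µm down, looking for granular cells about 10 µm wide. I must also inspect faint, round cells in gaps in the collagen second-harmonic image, since following bright spots would bias the pilot itself.

Next I will fit two exponentials and combine their amplitudes and lifetimes as τm = (a1τ1 + a2τ2)/(a1 + a2). My provisional groups will be above 1,000 ps and below 800 ps, subject to our own distribution. Elastin sits near 1,600 ps, and dendritic cells and some macrophages overlap with mast cells, so size, shape and granularity must agree. Some misclassification will remain.

Then comes the step that matters most. I will measure both groups at matched depths and set exposure to pilot time × required photons / pilot photons, using the dim group's binned counts. If four seconds gives those cells 40% of what the fit needs, I need ten seconds. Power stays fixed at a safe level, because signal follows its square and photons/mW will not transfer between settings. The cutoff must admit these faint cells too.

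To test the settings, I will rescan several fields for longer with a lower cutoff. If the long-lifetime fraction climbs, I will adopt the more sensitive settings and check again. Even a plausible fraction of around two thirds could be too low.

The expected ratio comes from one instrument, and I will remeasure it for volunteers with darker skin. My report will say lifetime groups, since their activation states have not been proven in tissue.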